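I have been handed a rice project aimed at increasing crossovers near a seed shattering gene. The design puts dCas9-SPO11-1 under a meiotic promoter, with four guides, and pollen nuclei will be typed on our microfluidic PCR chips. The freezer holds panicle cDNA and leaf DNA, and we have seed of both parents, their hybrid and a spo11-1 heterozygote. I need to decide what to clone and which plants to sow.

The panicle cDNA tempts me because the insert would be shorter. But with the ubiquitin promoter, a rice cDNA fusion should not be expected to work, and I have no grounds to think our promoter fixes that. I will amplify the gene from leaf DNA and keep every intron.

A new promoter needs its own test anyway. Fertile wild-type transformants would tell me nothing, so I will transform callus from the heterozygote's seed, pick out homozygous nulls and score seed set against dCas9 alone. I also need an anther blot, in case cleaved SPO11-1 is doing the rescuing.

Our chips still call single nuclei in tiny chambers, so false recombinants could match the real ones in number. That means sowing both parents to flower with the hybrids and running their mixed pollen every time. From recombinants per genotyped nucleus, I will calculate (test − mixture)/(wild type − mixture), with uncertainty from all three counts, and show the raw ratio too.

Other groups have had uneven results, so I will check heterozygous progeny before believing an increase.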